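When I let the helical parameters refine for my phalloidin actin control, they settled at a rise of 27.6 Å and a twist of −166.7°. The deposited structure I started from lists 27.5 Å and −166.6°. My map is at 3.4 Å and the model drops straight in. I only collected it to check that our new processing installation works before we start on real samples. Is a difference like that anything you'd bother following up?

No, that's excellent agreement. Differences of 0.1 Å and 0.1° are within the normal variation between actin datasets, and the rise differs by only 0.4%, which ordinary pixel size calibration error could explain by itself. A 3.4 Å map that accepts the model without adjustment is good evidence that your installation works.

Save the job settings and software versions so you can rerun this as a benchmark after upgrades, and go ahead with your real samples.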